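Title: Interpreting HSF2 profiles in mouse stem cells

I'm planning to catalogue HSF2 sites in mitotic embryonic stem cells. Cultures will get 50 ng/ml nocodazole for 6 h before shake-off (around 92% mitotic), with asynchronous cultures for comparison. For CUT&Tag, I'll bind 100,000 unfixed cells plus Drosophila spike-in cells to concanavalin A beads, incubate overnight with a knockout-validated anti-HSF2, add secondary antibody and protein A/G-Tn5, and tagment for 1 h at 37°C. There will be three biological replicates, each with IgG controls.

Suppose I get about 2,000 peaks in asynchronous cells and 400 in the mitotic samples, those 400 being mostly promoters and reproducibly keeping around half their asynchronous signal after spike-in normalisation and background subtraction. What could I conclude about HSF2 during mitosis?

My first thought is that the remaining interphase cells might supply the signal. At 8% of the preparation, though, they should contribute roughly 8% of the asynchronous level. To explain 50%, they would need about six times the usual occupancy or recovery per cell. I see no reason for that, and simple contamination would dim all 2,000 peaks together. It may account for faint residual peaks, but only about a sixth of the signal at these 400.

Next I wonder about Tn5's preference for open promoters, many of which stay accessible in mitosis. Accessibility alone would have to generate half the asynchronous signal while sparing the IgG controls. With a knockout-validated antibody and background subtraction, that seems unlikely. Heat shock elements beneath the peaks would add reassurance.

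Finally, unfixed cells spend a night permeabilised, so HSF2 could dissociate or rebind. Released protein is greatly diluted and washed away, making loss more plausible than new binding at hundreds of reproducible sites. This mostly limits how literally I can read the missing peaks and the exact ratio.

I would conclude that HSF2 remains bound to a subset of its sites, mainly promoters, in nocodazole-arrested mitotic cells. About a fifth as many sites are detectable, retaining roughly half their signal, while the others are lost or fall below threshold. That is good evidence for reduced, site-specific mitotic binding. Calling it functional bookmarking would require showing that removing HSF2 during mitosis alters how those genes reactivate.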